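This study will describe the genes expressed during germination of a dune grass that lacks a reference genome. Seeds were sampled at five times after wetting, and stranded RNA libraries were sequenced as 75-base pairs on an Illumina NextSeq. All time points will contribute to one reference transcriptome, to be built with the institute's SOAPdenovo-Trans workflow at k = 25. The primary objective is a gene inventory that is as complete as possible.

Reads will undergo Rcorrector correction, followed by Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Losses approaching one quarter will not justify relaxing these settings. Customary light trimming gives Trinity and Trans-ABySS a small advantage, but can leave the planned assembler with about half the BUSCO recovery. Because Q15 is not established for this read length, a lightly trimmed assembly will serve as a check. Strictly filtered assemblies at k = 21 and with multiple k-mers can be at least as complete as Trinity's, so BUSCO comparison with Trinity will determine the final reference.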